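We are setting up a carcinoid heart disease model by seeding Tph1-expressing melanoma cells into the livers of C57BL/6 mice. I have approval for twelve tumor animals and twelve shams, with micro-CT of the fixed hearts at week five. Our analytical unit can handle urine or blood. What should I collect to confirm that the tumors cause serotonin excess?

Collect urine and make serotonin itself your primary analyte. The clinical marker, 5-HIAA, can look unchanged in these mice even when the right valves have enlarged, perhaps because mice also glucuronidate serotonin. Peripheral blood can miss the rise, and heart puncture jeopardizes your scans.

Use individual metabolic cages over the last 24 hours and freeze the samples promptly. Include all your animals, as you may lose nearly a third. Centrifuge thawed urine at 2,000 × g for ten minutes at 4°C, then adjust to pH 2–3. Assay unconjugated serotonin by C18 HPLC with electrochemical detection and 50–5,000 nM standards. Levels will be low, so establish sensitivity and dilution on sham urine first.

Measure creatinine alongside it and compare ln[serotonin (nmol/L) ÷ creatinine (mmol/L)] with your shams. Look for a severalfold rise in the underlying ratio that follows tricuspid and pulmonary valve volumes, with the left valves spared.

The evidence is limited and varies across laboratories, so check the pattern by running 5-HIAA too. Do not abandon the model because that marker stays flat.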